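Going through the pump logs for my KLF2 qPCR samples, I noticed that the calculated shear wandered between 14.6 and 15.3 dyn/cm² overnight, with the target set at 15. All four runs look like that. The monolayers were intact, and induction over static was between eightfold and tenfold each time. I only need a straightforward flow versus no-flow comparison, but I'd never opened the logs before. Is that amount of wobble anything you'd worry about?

Not at all. That's within 3% of your target, and probably smaller than the uncertainty in the calculation from channel height and medium viscosity. KLF2 won't change appreciably over so narrow a range, and eightfold to tenfold induction in four runs with intact monolayers is a nicely consistent result.

Keep all four runs and report the shear as a nominal 15 dyn/cm², adding the logged range of 14.6 to 15.3 if you like.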